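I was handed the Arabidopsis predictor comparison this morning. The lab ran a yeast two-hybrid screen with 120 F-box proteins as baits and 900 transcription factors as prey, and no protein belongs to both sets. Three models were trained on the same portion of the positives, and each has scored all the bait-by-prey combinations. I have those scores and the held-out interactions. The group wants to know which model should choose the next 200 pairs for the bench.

These data come from mating each bait strain with each prey strain and scoring reporter growth, so the two clone collections determine which pairs can exist. When the collections overlap, some matings test a protein against itself. Such pairs are positive far more often than others, and a model that favors them can win both the held-out comparison and the retest while finding hardly any partners. In that case I would count them in each top list and score them separately.

Here, though, no protein is both bait and prey, and the models scored only bait-by-prey combinations. Every candidate and every held-out positive joins two different proteins. There is nothing to mask, and the ordinary comparison already measures partner finding.

I'll remove the training pairs, rank the rest, and calculate held-out hits divided by 200 for each model's top 200, plus the area under the precision-recall curve. As usual, I'll include a degree-product baseline in case a model merely favors hubs. The best list goes to the bench with positive and random reference pairs.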